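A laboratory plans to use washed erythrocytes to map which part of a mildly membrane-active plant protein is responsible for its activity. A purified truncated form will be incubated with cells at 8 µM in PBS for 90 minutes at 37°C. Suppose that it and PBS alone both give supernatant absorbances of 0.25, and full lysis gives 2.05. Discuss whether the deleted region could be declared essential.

Model answer. The inference treats the comparator as inert. If the control treatment generates a response of its own, however, a real effect can be lost against it. Thus a saline injection activates neurons in the mouse amygdala through handling and puncture alone, making the response to a painful substance harder to distinguish.

Here the active control is PBS, in which washed cells can lyse appreciably. Proteins can lessen this lysis, probably by coating surfaces and protecting membranes, although the mechanism is unproven. The truncated form's 0.25 might therefore consist largely of its own activity, and the laboratory would assign the function to the wrong region.

The region cannot yet be called essential, because equality with PBS does not show that activity is gone. Zero should be set with bovine serum albumin at 8 µM in the same buffer. If albumin read 0.07, hemolysis would be 100 × (0.25 − 0.07)/(2.05 − 0.07), or about 9%. If it also read 0.25, there would be no detectable activity. Any excess should be confirmed with a dose series and a second inert protein, since the fragment might merely protect less well than albumin.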